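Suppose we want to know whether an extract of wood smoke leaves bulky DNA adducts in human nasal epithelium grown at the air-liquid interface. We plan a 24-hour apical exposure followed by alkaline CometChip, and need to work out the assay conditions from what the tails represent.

Tail DNA reflects background plus adduct repair intermediates trapped by hydroxyurea and AraC. Hence, signal equals treated minus vehicle, with identical inhibitors in both. Omitting inhibitors loses the signal, yet in bronchial air-liquid cultures the standard 1 mM and 10 µM raise background. A useful dose lies between, and there quarter strength reveals benzo[a]pyrene over roughly 20% tail DNA.

Transfer to nasal tissue and smoke is unproven. Start at 0.25 mM and 2.5 µM basally for 24 hours, titrate around that, and keep a noncytotoxic pair that reveals benzo[a]pyrene without controls exceeding 20–30%.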